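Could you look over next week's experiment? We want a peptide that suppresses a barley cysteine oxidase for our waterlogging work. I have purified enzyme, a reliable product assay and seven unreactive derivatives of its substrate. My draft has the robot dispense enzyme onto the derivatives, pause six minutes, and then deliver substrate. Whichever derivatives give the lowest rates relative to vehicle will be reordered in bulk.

Have the robot premix derivative and substrate, then add enzyme. Keep your draft order as a separate condition. Prior contact with unreactive mimics can speed Arabidopsis PCO4 several-fold, making inhibitors resemble activators, and vehicle wells cannot correct an effect that requires the mimic.

Within each order, divide initial rates by the vehicle rate. Choose derivatives whose premixed ratios fall below one beyond control scatter, and confirm by dose-response that way before reordering. Barley may behave differently, so pilot a few derivatives in both orders. If they agree, your draft can stand.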